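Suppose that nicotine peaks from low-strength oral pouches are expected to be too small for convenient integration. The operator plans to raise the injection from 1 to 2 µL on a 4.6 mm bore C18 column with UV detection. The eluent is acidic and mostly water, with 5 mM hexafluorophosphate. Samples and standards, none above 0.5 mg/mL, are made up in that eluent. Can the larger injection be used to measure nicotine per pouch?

Increase the volume and recalibrate at the new setting. The ordinary remedy for a small peak is appropriate here because the samples are dissolved in mobile phase.

The known trouble at this salt concentration arises with methanol as the sample solvent. As little as 1 µL of 1 mg/mL nicotine in methanol produces malformed peaks that differ between runs. Nicotine dissolved in mobile phase stays reproducible at 5 mM even as the injection grows, so there is no reason to add salt and accept longer retention.

Set standards, blanks and samples to the same volume. The largest usable injection has not been established, so make the usual check after a method change: overlay repeats of the highest standard at 2 µL and compare their profiles and areas. Then run the calibration series, confirm that it is linear and covers the weakest samples, and convert concentrations to milligrams per pouch using the extraction volume and any dilution factor.

Keep the present eluent and diluent, and proceed with the larger injection.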